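A quick look at RNA from sorted Pitx3-eGFP cells suggests that adult mouse dopamine neurons are surprisingly rich in markers of other transmitters. But the reporter also labels neurons with little dopamine machinery, whose transcripts join the pool.

Similarly, deleting an essential gene with the 12-kb Crx-Cre "photoreceptor" driver can disorder the retina's layers, probably because it also acts in the adjacent pigment epithelium. In both cases, a label reaches more cell types than its name admits.

**Exercise**

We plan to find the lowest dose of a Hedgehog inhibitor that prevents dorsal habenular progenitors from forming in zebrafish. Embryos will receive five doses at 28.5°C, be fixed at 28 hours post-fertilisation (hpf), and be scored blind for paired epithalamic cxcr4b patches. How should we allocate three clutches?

**Solution**

The whole curve depends on one label, and any other cells carrying it will be counted as the target. Here the extra population, like the unwanted neurons or pigment cells, is pineal projection neurons. They form the paired patches at 28 hpf, when habenular signal is at most a few left-sided cells. If treatment spares them, effective doses will look ineffective in every replicate.

Spread each clutch across all doses and vehicle, but fix at about 36 hpf. Outline the pineal in confocal sections and score the flanking habenulae separately, checking that essentially all stage-matched controls are positive. Reserve embryos from every group to confirm with brn3a at 48 hpf.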